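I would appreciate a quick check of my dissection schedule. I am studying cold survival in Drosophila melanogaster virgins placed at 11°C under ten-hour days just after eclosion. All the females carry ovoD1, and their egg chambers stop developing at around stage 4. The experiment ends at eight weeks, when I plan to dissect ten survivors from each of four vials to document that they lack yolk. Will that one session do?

Yes, it will. Timing matters in females capable of making yolk, where cold arrest is deepest near three weeks and roughly half can be yolky earlier or later. Your ovoD1 females have a genetic block before yolk deposition, so there is no such window to locate.

Dissect at eight weeks as planned, checking both ovaries for any chamber at stage 8 or beyond. Use wild-type females kept for a week at 25°C as a positive scoring control. Report the counts per vial, and check the genotype of any unexpected positive.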